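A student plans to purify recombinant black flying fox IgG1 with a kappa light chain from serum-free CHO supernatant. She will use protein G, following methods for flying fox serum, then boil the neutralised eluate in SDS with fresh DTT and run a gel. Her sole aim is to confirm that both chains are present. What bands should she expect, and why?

Model answer: Incomplete reduction might ordinarily complicate the pattern, but boiling with fresh DTT takes care of it.

The method is carried over from a mixed sample to one purified member, and a group's preference can conceal what that member will bind. Here it does: recombinant black flying fox IgG1 purifies on protein A too, although serum favours G, conceivably because of its other subclasses. Resin choice for a recombinant should therefore rest on its subclass and Fc contact residues.

Overlooking protein A could alter this answer only if protein G failed to capture the antibody or delivered different chains. This IgG1 is recovered intact from either resin, at about 145 kDa. She should proceed with protein G as planned, and expect two main bands, the heavy chain near 50 kDa and the light chain near 25 kDa.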